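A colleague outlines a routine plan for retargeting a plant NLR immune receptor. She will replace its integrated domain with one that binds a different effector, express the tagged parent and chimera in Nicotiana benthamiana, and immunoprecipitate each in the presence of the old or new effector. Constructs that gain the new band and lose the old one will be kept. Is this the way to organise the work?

The requirement to lose the old band could make you discard a working receptor. Co-IP reports association with any part of the bait, including through other proteins. Pikm-1 carrying the OsHIPP43 domain still pulls down its original effector, AVR-PikD, which neither activates it nor detectably binds the purified replacement domain. AVR-PikD even comes down with Pikm-1 that has no integrated domain. Your receptor may differ, so check from the first experiment.

Clone a version lacking the integrated domain. Test both effectors against this deletion, the parent, the chimera and an unrelated bait with the same tag, at matched inputs. If the unrelated bait is clean and the old band is similar with the deletion and chimera, the rest of the receptor is enough to produce it.

Then score cell death with the helper NLR, alongside binding to the purified domain. Confirm that the old effector activates the parent and that the chimera stays quiet without an effector. Keep constructs that respond to the new effector and not the old, even if both bands appear.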